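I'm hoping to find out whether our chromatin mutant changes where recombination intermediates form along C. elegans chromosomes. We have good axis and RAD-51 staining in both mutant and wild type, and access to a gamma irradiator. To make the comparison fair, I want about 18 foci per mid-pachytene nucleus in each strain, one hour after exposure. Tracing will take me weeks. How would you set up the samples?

A focus appears only where a break has formed and holds enough RAD-51 at fixation. Wild-type nuclei gain about 0.7 foci per Gy under your conditions, a third of what standard break yields imply, so a dose based on breaks would leave you short.

Work from focus counts instead, which run near 12 at 10 Gy and 25 at 30 Gy. For wild type, (18 − 5) / 0.7 gives about 19 Gy. Not every lab sees the same response, and chromatin mutants can show more foci, so calibrate both strains yourself.

Expose each to 0, 10, 20, 30 and 45 Gy, 22 to 24 hours after L4. Fix at one hour and count nonapoptotic nuclei in deconvolved stacks, using six or more gonads per dose over two biological replicates. Interpolate each strain's dose and confirm it independently before tracing.

Then compare the share of foci in the outer thirds of each axis, normally about 80%. Keep final doses within 30 Gy. By 60 Gy, radiation itself flattens the pattern and could hide your phenotype.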